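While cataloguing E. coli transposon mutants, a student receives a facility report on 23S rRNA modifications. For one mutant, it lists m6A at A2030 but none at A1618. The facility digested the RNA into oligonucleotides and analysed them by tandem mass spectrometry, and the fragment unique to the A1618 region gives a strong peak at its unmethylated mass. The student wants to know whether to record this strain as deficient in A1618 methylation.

The unmethylated fragment was observed directly, and that settles how to read the report. An absent A1618 entry is misleading when it comes from RNA002 nanopore errors analysed with ELIGOS, which normally miss that site even in wild type. Nanopore results are mixed across labs, so users of that approach should check their own parent strain. This report rests on mass, and the student can interpret it in the standard way.

The procedure follows from how the peaks form.

1. A nuclease cuts the RNA at predictable positions, so the fragment containing A1618 has a calculable unmodified mass, M. Since the fragment is unique, its signal belongs to this region.

2. Methylation adds about 14.016 daltons. An ion carrying z charges therefore shifts by 14.016/z on the mass-to-charge axis. Extract the chromatographic peaks for both forms at matching charge states.

3. Fragmentation breaks the oligonucleotide into a ladder, and only pieces containing a methylated residue carry the extra mass. Read that ladder to verify the fragment's identity and locate any residual methyl group.

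4. Each RNA molecule contributes one form or the other. If their peak areas are I(methylated) and I(unmethylated), then

methylated fraction ≈ I(methylated) / [I(methylated) + I(unmethylated)].

This assumes similar recovery and ionisation, so use standards if an exact figure matters.

5. If no methylated peak rises above background, substitute its detection limit to obtain an upper bound on the fraction. A strong unmethylated peak makes that bound low and shows that the region was recovered successfully.

The student should record the strain as deficient in A1618 methylation, state the detection limit and note that A2030 methylation is present. The natural follow-up is to map the transposon, looking first at rlmF and its promoter because RlmF methylates A1618. Restoring the gene would then test whether its disruption caused the defect.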